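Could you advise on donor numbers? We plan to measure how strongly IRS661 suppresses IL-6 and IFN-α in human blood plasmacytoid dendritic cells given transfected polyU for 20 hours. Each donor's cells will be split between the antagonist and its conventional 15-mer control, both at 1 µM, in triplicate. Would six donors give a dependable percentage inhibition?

Your percentage rests on one reference, and that reference is itself a substance added to cells. Any response it provokes gets booked to the drug, and more donors only make the wrong figure more precise. Leukaemia researchers meet this with PIR3.5, the "inactive" partner of a kinase inhibitor, which for unknown reasons kills more cells than the inhibitor in some lines.

Your 15-mer has a similar record in mouse cells of this type. At 1 µM it can induce both cytokines alone and increase polyU-driven IL-6, while barely changing agonist-driven IFN-α. For human cells that is only a suspicion, but if it holds, you will overestimate IL-6 inhibition.

Run a pilot before fixing the number. Order a fully phosphorothioated 20-mer scramble of IRS661, without the 5′ inhibitory motif, CpGs or guanine runs. Test vehicle, scramble and antagonist, with both oligos at 1 µM, in medium, transfection reagent alone and complexed polyU. Keep the scramble only if both cytokines stay at baseline without agonist and match vehicle with it. Then calculate donor numbers from the pilot's variation.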